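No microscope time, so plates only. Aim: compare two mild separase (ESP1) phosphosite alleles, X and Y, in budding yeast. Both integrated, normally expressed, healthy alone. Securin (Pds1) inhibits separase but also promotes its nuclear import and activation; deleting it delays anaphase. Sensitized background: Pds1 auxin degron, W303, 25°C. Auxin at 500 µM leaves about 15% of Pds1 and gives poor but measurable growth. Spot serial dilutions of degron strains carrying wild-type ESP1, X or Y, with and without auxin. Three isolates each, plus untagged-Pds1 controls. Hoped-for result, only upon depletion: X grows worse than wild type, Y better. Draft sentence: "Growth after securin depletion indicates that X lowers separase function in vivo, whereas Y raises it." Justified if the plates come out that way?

The inference requires both that the growth differences depend on securin depletion and that better growth means more separase function.

Auxin at 500 µM can itself slow yeast growth, but the untagged controls test for that. The plates without auxin cover effects of the tag and basal degradation, three isolates guard against stray suppressors, and normal expression argues against differences in abundance. The hoped-for pattern would therefore establish opposite genetic interactions with Pds1 depletion.

Their direction depends on why the depleted cells grow poorly. Since deleting PDS1 delays anaphase, it is tempting to assume that they lack active separase. A weaker allele would then worsen growth and a stronger one would improve it, as drafted.

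However, a degron does more than imitate a deletion. Pds1 is still synthesized and may import and activate separase before being destroyed, and the remaining 15% may suffice for that work. Moreover, destroying securin is the normal means of releasing separase, and auxin now triggers that destruction regardless of cell-cycle stage. The cells could therefore contain competent separase that is poorly restrained, and grow badly because cohesion is lost too early. In that case, an overactive X would worsen growth and a weakened Y would rescue it.

The same plates thus fit opposite assignments. Neither the health of the single mutants nor any listed control separates them, and the deletion phenotype describes cells that never had securin's help. The missing information is how growth in this background responds to a known change in separase, which can be obtained without microscopy.

The draft sentence is therefore not justified by the planned plates alone. The plan should include one calibration, in which the wild-type ESP1 degron strain and its untagged control receive an extra native-promoter copy of ESP1 or empty vector and are spotted with and without auxin. If extra separase specifically rescues depletion, the draft reading is supported, whereas if it worsens growth, the reverse is favoured. Until that calibration gives a clear direction, the sentence should read, "X enhances and Y suppresses the growth defect caused by securin depletion."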